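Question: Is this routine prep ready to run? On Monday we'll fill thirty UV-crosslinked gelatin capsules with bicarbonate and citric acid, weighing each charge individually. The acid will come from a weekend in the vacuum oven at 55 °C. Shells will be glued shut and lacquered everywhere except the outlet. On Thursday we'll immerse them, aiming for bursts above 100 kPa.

Best answer: Uneven filling would be most people's concern, but individual weighing covers it. What catches my eye is that immersion starts two processes at once, one building pressure and the other attacking whatever holds it back. Delay the first, and the second has longer to lower the breaking point.

Your oven supplies the delay. It strips out crystal water that helps the powders react inside a nearly waterproof shell, and meanwhile the exposed gelatin probably softens. Expect only about 40% of the pressure that undried acid gives. Thursday's batch is likely to miss your target, and it will look like a storage failure.

Drop the oven step and use citric acid monohydrate as supplied. For a three-day wait, control moisture through the surrounding air. Mix, fill and glue in a nitrogen-purged box at 15–19% relative humidity, close the foil pouches inside it, and heat-seal them. Keep them at room temperature with no desiccant, to avoid brittle shells. Record pressure traces from five on Monday and five on Thursday, expecting similar peaks but slower firing after storage.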